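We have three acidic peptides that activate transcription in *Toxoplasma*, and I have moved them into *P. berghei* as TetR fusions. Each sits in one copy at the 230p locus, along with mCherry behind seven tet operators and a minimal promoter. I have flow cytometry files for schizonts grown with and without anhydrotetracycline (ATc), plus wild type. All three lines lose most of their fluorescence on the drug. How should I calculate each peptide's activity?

You need one more line: TetR with no peptide, integrated once at 230p with identical promoters and reporter. TetR by itself can give ATc-repressible expression in *P. berghei*, so your whole signal could be baseline, whatever these peptides do in *Toxoplasma*.

Check that the proteins are comparably expressed. Then use untreated schizont means to calculate (fusion − wild type) / (TetR-only − wild type), or fusion minus TetR-only if the denominator is near zero. Call a peptide active only if it significantly exceeds TetR-only over independent experiments. Until then, its contribution is undetermined.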